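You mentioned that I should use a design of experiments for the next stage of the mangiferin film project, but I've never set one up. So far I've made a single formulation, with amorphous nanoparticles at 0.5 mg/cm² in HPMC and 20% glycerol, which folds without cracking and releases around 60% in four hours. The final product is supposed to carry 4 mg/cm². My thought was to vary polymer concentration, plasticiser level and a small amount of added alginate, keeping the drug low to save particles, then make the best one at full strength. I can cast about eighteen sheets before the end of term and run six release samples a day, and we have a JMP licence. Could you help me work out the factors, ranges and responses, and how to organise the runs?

Choose the matrix at full strength first. In slowly disintegrating HPMC, more amorphous drug can mean less mass released, probably because it precipitates inside the gel. Adjusting plasticiser or adding a little alginate is unlikely to fix that.

- Cast two sheets at 4 mg/cm², one in HPMC and one in a faster-disintegrating matrix such as hydroxypropyl starch. Mangiferin may behave differently, so compare release and disintegration with your current film before choosing. If both are unworkable, lower the loading and enlarge the area.
- Use JMP's Custom Design for twelve sheets, including two centre points. Try loading at 2 to 4 mg/cm², your chosen polymer at its starting concentration ±25%, glycerol at 15 to 30% of polymer and alginate at 0 to 10%. Fit main effects and loading interactions.
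- Measure four-hour release in mg/cm², disintegration time, folding endurance, thickness and content uniformity.
- Randomise casting and test duplicate pieces over four days, averaging per sheet.
- Keep four sheets for confirmation at full strength, including crystallinity after storage.

If particles are scarce, cast smaller sheets and drop alginate.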